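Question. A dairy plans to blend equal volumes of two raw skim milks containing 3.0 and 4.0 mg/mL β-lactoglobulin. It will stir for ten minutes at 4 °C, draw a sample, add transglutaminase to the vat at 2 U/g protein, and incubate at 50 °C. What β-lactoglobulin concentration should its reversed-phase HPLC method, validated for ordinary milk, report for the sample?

Model answer. A protein is being identified by elution time in a process that generates related molecules, and any that emerge with it would swell its peak. After transglutaminase treatment, whey peaks can grow despite monomer loss, probably because cross-linked products co-elute, so preservation then needs confirming by another kind of separation.

That requires the enzyme to have acted on the material injected. This sample leaves the vat before the enzyme enters, so it is untreated milk, for which the method is validated. Read the peak area against the usual calibration, and expect (3.0 + 4.0)/2, or 3.5 mg/mL, within normal measurement error.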